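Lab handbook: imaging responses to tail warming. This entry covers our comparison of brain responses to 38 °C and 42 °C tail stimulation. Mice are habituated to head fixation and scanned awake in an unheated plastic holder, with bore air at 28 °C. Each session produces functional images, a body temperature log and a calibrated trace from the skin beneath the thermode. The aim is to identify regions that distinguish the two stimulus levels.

The usual stimulus-versus-rest comparison can mislead when floor heating supports an anesthetized mouse, because belly contact may become painfully hot despite a normal core. Our mice are awake and their holder is unheated, so proceed normally.

1. Review the body temperature log, because drift can alter BOLD signals.
2. Censor frames with excessive motion, because movement can mimic activation.
3. Model both levels against rest using the skin trace, which records what was delivered.
4. Test their difference across mice, correcting for multiple comparisons to limit false positives.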